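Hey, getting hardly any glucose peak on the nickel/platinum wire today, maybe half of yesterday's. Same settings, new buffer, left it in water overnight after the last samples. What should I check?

Check the new buffer first. Nickel needs strongly alkaline solution to form the NiOOH that oxidizes glucose, so even a modest drop in pH can cost a lot of signal. Measure its pH and try yesterday's batch if any remains, or fresh 0.1 M NaOH, which should be near pH 13. Also check whether the new recipe added chloride, which suppresses glucose oxidation on platinum.

Next, run a voltammogram without glucose and overlay yesterday's. If the nickel peaks have moved, suspect pH or the reference electrode. Look for a bubble or blocked frit, and swap in another reference, especially if yours also spent the night in water.

If the peaks are in the right place but smaller, the film probably needs reactivating after the soak, or is fouled from the last samples. Rinse it and cycle in 0.1 M NaOH from about 0 to 0.7 V against Ag/AgCl at 50 mV/s for 20 to 50 cycles, until the traces overlap. If they stay small, you have probably lost nickel and should replate.

If you use neutral buffer with a negative pulse to make hydroxide on the platinum, and the signal fades scan by scan, gluconate may be sticking to the oxidized nickel. Try holding about −0.2 V for 60 s after each scan to release it, and check that repeat standards drift less. The pulse doesn't replace this, and holds at 0 to +0.2 V can worsen the fading.

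If the blank looks normal, try a fresh glucose standard. Make sure the immersion depth matches yesterday's too, since half the wetted wire gives about half the current.

Once it recovers, recalibrate before running samples. In future, rinse it and cycle it in clean alkali before putting it away.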